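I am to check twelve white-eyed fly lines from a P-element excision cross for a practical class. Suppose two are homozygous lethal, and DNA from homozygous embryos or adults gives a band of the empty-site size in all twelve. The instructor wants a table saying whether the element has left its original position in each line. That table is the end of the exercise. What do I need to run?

The two lethals would need more work if I were deciding whether they were alleles. A clean site cannot exclude a lesion elsewhere in the gene, so I would cross them and their parent to a spanning deficiency before blaming the background.

But my table asks only whether the element has left, and the site itself answers that. No change farther along the gene could alter an entry. I will sequence each local PCR product, check for transposon remnants, and fill in the table from those reads.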